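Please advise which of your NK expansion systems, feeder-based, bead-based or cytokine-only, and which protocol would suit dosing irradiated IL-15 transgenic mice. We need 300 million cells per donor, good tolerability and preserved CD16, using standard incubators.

I'd choose feeder-based expansion with irradiated K562 cells expressing membrane-bound IL-21 and 4-1BBL. I don't supply products, but this system commonly gives several hundredfold expansion in two weeks, with good CD16 retention, at 37 °C and 5% CO2.

1. Isolate 5 million NK cells per donor by negative selection, which leaves a comfortable margin for 300 million.
2. Add two feeders, irradiated at 100 Gy, per NK cell in RPMI with 10% serum and 50 to 100 IU/mL IL-2.
3. Feed every two to three days, keeping flasks near 0.5 to 1 million cells/mL, and restimulate 1:1 on day seven. G-Rex vessels reduce handling.
4. On day 12, wash and reseed without cytokines. Highly activated cells from some donors cause severe weight loss within 48 hours in irradiated mice. Resting can prevent this, apparently without compromising engraftment or ADCC.
5. Harvest around day 14. Aim for reduced CD69, over 90% viability and purity, over 80% CD16 positivity, under 1% T cells, and no live feeders or mycoplasma.
6. Wash twice, strain, and resuspend in injection-grade saline with 0.5% clinical-grade albumin. Slowly inject 10 million cells in 200 µL intravenously, about four days after 0.9 Gy for NOG or 1.5 Gy for NSG backgrounds. Cytokine injections are unnecessary.

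Beads are the better choice if tumor-derived feeders are prohibited, but allow three weeks and several times more starting cells. Cytokine-only culture suits memory-like NK studies, though you would probably need a leukopak.

Try each donor in three irradiated mice first, weighing daily, since resting isn't proven across donors or feeder systems. If weight drops, try a four-day rest or another donor. If you freeze the cells, recover them overnight in IL-2, then rest them and recheck CD16 before dosing.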